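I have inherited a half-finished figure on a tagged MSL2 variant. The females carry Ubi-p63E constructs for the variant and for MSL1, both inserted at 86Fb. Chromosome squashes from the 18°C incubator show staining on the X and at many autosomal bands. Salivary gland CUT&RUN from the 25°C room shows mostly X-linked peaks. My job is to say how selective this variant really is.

My first thought was assay sensitivity, but that assumes both sets of glands held equal amounts of protein. They may not. With this promoter and landing site, MSL1 and MSL2 can run higher at 18°C, the reverse of what I am used to with GAL4/UAS. Those autosomal bands could reflect surplus complex.

The most useful thing I can do is squash glands from 25°C larvae, alongside an unmutated control with the same copy number. If the bands persist, cool rearing is not needed to produce them.

I also need a blot, since the effect rests on a single genotype and I cannot look up its size. I will collect female glands from separate rearings at each temperature, probe both proteins, and include wild-type male glands and a twofold loading series. R will be the cold signal divided by the warm signal, each normalized to its loading control. If the confidence interval for log R sits above zero, I will label the original panels as different doses. If R is about one, I will return to technical explanations.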